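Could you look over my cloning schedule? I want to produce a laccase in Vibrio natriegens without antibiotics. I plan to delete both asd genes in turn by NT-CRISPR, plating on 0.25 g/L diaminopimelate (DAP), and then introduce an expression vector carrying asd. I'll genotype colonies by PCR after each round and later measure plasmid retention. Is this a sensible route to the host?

Have the asd vector ready before round two. Either single mutant grows unsupplemented, so round one tells you nothing about feeding. Removing the remaining gene yields no mutants at your DAP concentration, for unknown reasons, though that rests on limited evidence from DSM759 Δdns.

Split your single mutant into two lines. Give one the asd vector, with the guide target and homology arms left out. Give the other an empty vector plus DAP, lysine, threonine and methionine. Attempt the second deletion in both together, and identify chromosomal deletions by diagnostic PCR.

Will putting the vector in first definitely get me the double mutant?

No. It is the standard way to delete an essential gene, but its success here hasn't been established. If both lines come up empty, check the editing and whether the vector expresses Asd.

Should the fed line give DAP-dependent mutants, your original schedule is usable. Until you see that, plan on adding the vector first, and carry forward any verified mutants from that line.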